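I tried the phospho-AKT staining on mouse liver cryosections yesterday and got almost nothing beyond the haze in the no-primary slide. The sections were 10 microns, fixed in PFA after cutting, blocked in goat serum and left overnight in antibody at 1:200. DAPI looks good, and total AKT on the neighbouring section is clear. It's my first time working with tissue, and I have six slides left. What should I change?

Most likely the phosphate was lost before fixation. Liver phosphatases act quickly during harvest and whenever an unfixed section thaws, while total AKT survives. The liver may also have had little phospho-AKT to begin with, especially if the mouse was fasted.

1. Before using more slides, blot any leftover frozen liver beside an insulin-stimulated control, lysing with phosphatase inhibitors. A good band points to the staining, while no band points to the sample. Check that your antibody is validated for immunofluorescence, too.
2. Put two slides straight from the freezer into cold 4% PFA for 15 minutes, without drying. Include 10 mM sodium fluoride and 1 mM orthovanadate in the fixative and buffers.
3. Permeabilize with 0.2% Triton for 10 minutes, wash in TBS and use the antibody at 1:50 overnight, omitting it from one slide. Choose a far-red secondary, since that haze is probably liver autofluorescence, which is strongest in green.
4. If the signal is still faint, try tyramide amplification on two more, quenching peroxidase first. Save the last pair to confirm any signal with and without lambda phosphatase, leaving out the inhibitors.

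If your slides are already fixed, start at step 3. Should they stay blank, ask for liver collected about 10 minutes after insulin and fixed immediately, which is also your best positive control.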